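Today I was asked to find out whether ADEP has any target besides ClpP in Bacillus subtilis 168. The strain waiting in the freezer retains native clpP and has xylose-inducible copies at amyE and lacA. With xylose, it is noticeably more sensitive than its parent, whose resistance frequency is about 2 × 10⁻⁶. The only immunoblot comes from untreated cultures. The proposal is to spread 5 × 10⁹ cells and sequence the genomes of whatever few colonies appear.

A colony on these plates can arise from a single mutated copy, because ClpP subunits from all loci mix. Even an ordinary defect in joining the two rings can strand wild-type subunits in inactive complexes. So those few colonies could number 5 × 10⁹ × 2 × 10⁻⁶, or 10,000. The extra sensitivity only tells me that the inserts work.

Our blot also misses the condition that matters. ADEP induces the native promoter, which can then outproduce both inserts together. I'll blot parent and engineered cells with and without xylose, each with and without ADEP, and estimate each locus's share under drug.

Next I'll plate 10⁷ to 10⁸ cells from several independent cultures of each strain. I'll measure isolates' minimal inhibitory concentrations over a wide range, using about 10⁴ cells per test. I expect native mutations to give high values and insert mutations intermediate ones, but separate sequencing of each copy and promoter must decide.

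Genome sequencing is for isolates intact at all three, if any exist. The evidence behind this forecast is narrow, so my pilot will determine whether we scale up or redesign.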